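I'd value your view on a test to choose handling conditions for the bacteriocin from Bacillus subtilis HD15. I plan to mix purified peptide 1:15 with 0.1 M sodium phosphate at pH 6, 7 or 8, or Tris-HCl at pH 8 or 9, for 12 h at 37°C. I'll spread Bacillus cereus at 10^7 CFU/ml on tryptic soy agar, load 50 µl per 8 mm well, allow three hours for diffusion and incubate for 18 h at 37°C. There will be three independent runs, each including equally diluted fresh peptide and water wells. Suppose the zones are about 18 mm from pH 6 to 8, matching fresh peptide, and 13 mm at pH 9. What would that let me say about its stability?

The main thing to weigh is that the buffer enters the well with the peptide, so a smaller zone could reflect the pH during the assay instead of damage during incubation. Each well receives about 4.7 µmol of buffer. An 18 mm zone encloses roughly 1 ml of agar, so after diffusion that averages about 5 mM, with less at the edge, and it keeps falling overnight. The peptones also buffer it. I would expect a shift of only a few tenths of a pH unit where the boundary forms, which is unlikely to remove 5 mm of zone, and those buffer levels are equally unlikely to create an 18 mm zone themselves. Your matching phosphate and Tris results at pH 8 also argue against an effect of Tris itself.

Tris does become less alkaline on warming, so a buffer set to pH 9 at room temperature will be near 8.7 at 37°C. That changes the pH you report but not the ranking. Zone diameter also varies roughly with the logarithm of concentration, so matching zones can conceal a modest loss, and 13 versus 18 mm should not be read as 72 percent activity remaining. A percentage would need a dilution series of fresh peptide.

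You could say that the bacteriocin shows no detectable loss of activity against B. cereus after 12 hours at 37°C at pH 6 to 8, and loses a substantial part, but not all, of its activity in Tris at nominal pH 9. That does not identify the mechanism of loss or establish long-term storage life, but it does answer your handling question. Phosphate at about pH 7 is a sensible choice, in the middle of the range that held up.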